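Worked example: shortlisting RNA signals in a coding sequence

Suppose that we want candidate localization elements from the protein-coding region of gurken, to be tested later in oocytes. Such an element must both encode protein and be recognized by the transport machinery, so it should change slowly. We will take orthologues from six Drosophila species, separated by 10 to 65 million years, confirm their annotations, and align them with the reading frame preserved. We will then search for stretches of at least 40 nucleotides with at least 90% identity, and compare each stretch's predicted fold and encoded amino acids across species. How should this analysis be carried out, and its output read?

The main alternative to selection on RNA is selection on protein, reinforced by shared codon preferences. A 40-nucleotide window holds about 13 codons, and 90% identity allows four mismatches. With an invariant peptide and well-shuffled synonymous sites, pairwise identity would be roughly 75–80%, perhaps 80–85% with shared codon bias. Close relatives could therefore pass easily, but passing across all six species, including the most distant, is much harder. Codon bias may add an occasional false candidate, which is tolerable in a shortlist destined for testing.

The analysis can proceed as planned. Align the proteins, map the codons back, slide the window along, require the threshold in the distant comparisons too, and merge overlapping hits. Rank these by synonymous conservation relative to the rest of gurken, favouring retention of unpreferred codons and discounting stretches rich in methionine or tryptophan. Fold each hit with some flanking sequence, looking for a shared stem-loop and substitutions that preserve pairing. Nearly identical sequences naturally fold alike, so similar folds alone add little.

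The output is a ranked list of candidates, which may miss elements conserved only in shape. Oocyte reporters, including synonymous mutations that disrupt the fold, can then establish which candidates direct localization.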